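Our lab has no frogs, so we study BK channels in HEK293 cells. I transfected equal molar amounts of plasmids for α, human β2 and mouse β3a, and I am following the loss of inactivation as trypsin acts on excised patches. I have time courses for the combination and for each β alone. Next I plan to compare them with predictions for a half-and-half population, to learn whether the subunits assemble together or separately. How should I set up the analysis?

The detail that stands out is your half-and-half assumption, which describes the DNA and may not describe the channels. In oocytes, equal amounts of these two cRNAs give essentially β2 currents, although mouse β3a works at low doses and inactivates two to three times faster. That bias is unexplained and may differ in HEK293 cells, so calibrate it there. With the wrong fraction, both assembly models can fail.

First, hold β2:α near 1:1 and add transfections with 4, 8, 12 and 24 times as much β3a as β2. Use plasmids prepared in parallel and one batch of cells. Adjust the range until several mixes show intermediate slow tails.

Second, replace one half with p = sQ2/(sQ2 + Q3). Here Q2 and Q3 are the β2 and β3a plasmid amounts, and s is a single β2 advantage shared by all transfections.

Third, digest each inside-out patch to completion with timed applications of 0.05 mg/ml trypsin in zero calcium. After each application, record at +160 and then −160 mV in 10 µM calcium. Steady current relative to its final value is f.

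Fourth, fit each single-β time course to f = [1 − exp(−t/τ)]^n. An exponent near four supports full occupancy. You need distinct rates, and the oocyte expectation is about sevenfold slower digestion for β2.

Fifth, set a = exp(−t/τ2) and b = exp(−t/τ3). Random assembly gives f = [1 − pa − (1 − p)b]^4, whereas separate populations give f = p(1 − a)^4 + (1 − p)(1 − b)^4. Fit each across the whole series, varying only s, and inspect every ratio's residuals.

Finally, check that slow tail amplitude against f curves if you favor mixing, or runs nearly straight if you favor segregation. Collect 40 or more sweeps from single channels in an intermediate mix. Immediate, reduced-conductance tail openings at a frequency between the two controls indicate coassembly.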